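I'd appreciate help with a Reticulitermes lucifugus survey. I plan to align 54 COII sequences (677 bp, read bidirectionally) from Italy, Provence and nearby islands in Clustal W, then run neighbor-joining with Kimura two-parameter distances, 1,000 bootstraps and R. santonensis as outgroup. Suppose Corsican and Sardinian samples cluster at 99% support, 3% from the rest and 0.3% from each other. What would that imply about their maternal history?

If this grouping proved misleading despite clean reads and high support, the fault would lie in something that bootstrapping cannot test. One candidate is the tree-building method, since every resample uses the same distance model and algorithm. However, 3% of 677 bp is about 20 differences, against about two within the island group. Repeated substitutions are few at this depth, and the Kimura correction is small. Dissolving a tenfold contrast would take extensive convergence or very unequal rates, so likelihood or parsimony should recover the same group, although its shallow internal branches and deeper placement could change.

Another candidate is amplification of a nuclear copy of COII, which would read consistently in both directions. To create this pattern, that copy would have to displace the much more abundant mitochondrial template in all the Corsican and Sardinian samples and in none of the others. This is unlikely, especially if the traces lack double peaks and translate without stops or frameshifts under the invertebrate mitochondrial code.

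The result would therefore imply that the sampled Corsican and Sardinian termites belong to one distinct maternal lineage, whose common ancestor is much more recent than its separation from the other sampled lineages. That fits prolonged separation from the mainland stock, together with recent spread or exchange between the islands, or a recent bottleneck or mitochondrial sweep. It is also consistent with the Corsican and Sardinian subspecies R. l. corsicus. These figures alone would not establish the direction or date of colonisation, and assessing male-mediated gene flow or reproductive isolation would require nuclear markers.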